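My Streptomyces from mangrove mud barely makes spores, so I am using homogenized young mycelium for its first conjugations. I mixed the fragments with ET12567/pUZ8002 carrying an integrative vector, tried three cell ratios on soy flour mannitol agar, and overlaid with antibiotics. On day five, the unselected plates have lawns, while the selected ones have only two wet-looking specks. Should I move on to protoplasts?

Calling this strain unconjugatable would blame the organism for what may be a problem with the plates. All three ratios shared one agar, and a medium that supports lawns can still yield no exconjugants.

Repeat the mating on your current medium and casein starch agar side by side. One liter takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, adjusted to pH 7. Leave the mycelium unheated and try 60 mM CaCl₂ in both media. On each, compare your donor with S17-1. Not every isolate rejects its methylated DNA, and it may deliver upwards of ten times as many clones. Include donors lacking the vector as negative controls. Support for these preferences is limited, so follow whichever pairing works in your hands.

Meanwhile, hang on to those specks and incubate everything through at least day ten. Magnesium and calcium can leave true exconjugants temporarily slick and creamy. Streak them onto selective plates with neither supplement, then check by PCR for both junctions and loss of the unoccupied attachment site.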